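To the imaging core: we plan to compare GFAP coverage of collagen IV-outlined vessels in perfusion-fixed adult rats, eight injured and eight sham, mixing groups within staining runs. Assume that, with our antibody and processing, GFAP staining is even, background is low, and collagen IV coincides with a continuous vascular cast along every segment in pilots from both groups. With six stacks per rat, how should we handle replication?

Drift between staining runs won't confound the comparison, because each contains both groups.

Your outline does depend on a probe reaching beneath a cellular sleeve, and such layers can conceal a target, as a membrane around hepatitis E virus hides its shell from antibodies. Possibly for that reason, GFAP-rich rat vessels often lose their collagen IV signal despite pepsin. Coverage then reads low, and no amount of replication repairs it.

That bias requires vessel segments to be missing from the mask. Under your stated conditions, an independent label shows that none are, in either group, so collagen IV is suitable.

Go ahead with it. Fix one contact distance, sum contacted and total surface over each rat's six stacks, and calculate one percentage per animal. Then compare the groups with eight replicates each.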